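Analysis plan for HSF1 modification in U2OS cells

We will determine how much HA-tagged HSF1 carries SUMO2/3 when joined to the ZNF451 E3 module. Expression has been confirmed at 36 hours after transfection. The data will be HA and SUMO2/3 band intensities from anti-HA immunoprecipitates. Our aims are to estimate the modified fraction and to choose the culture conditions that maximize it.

The primary analysis will use cells that receive no proteasome inhibitor. MG132 might be expected to preserve conjugates, but it can lower module-driven modification, probably by depleting free SUMO2/3.

For each sample, R will equal SUMO2/3 intensity divided by HA intensity. The modified fraction will be approximated as R divided by the R of a noncleavable linear HSF1-SUMO2 standard, recognizing that multiple SUMOs bias it upward.

Baselines will be unfused HSF1 and a fusion mutated in both SUMO-interacting motifs. Single mutants are unsuitable because they can retain cellular activity. Authentic signal should vanish after four hours in 5 µM ML792.

Because findings differ among laboratories and the drug's effect on this fusion is unestablished, a secondary analysis will compare vehicle, MG132, cycloheximide (30 µg/mL, begun 30 minutes earlier) and both drugs. We will measure R, total fusion, ubiquitin conjugates and free SUMO2/3. Falling R and free SUMO with stable total fusion will suggest depletion, provided conjugates have not entered the pellet. MG132 will be adopted only if it reproducibly raises the signal.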